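A fly neurobiologist would naturally assume that an hour is enough to see genes switched on by neuronal activity. It is, when light or heat triggers the firing. But stimulate dissected brains with potassium chloride and, for unknown reasons, you need about ninety minutes. Harvest at sixty and you mostly catalogue stress genes.

Now consider cattle swabs incubated in broth before DNA testing. Total bacterial signal levels off, and the culture looks finished. Yet one species, Histophilus somni, peaks hours later, so stopping at the plateau understates it. In each case, something fast has set the clock, and something slow gets too little credit. Try that thought on an enzyme.

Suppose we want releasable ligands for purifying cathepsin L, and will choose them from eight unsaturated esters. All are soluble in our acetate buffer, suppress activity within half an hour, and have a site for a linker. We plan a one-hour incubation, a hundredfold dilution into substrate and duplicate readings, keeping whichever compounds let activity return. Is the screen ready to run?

Ask what justifies the stopping time. We've watched one process finish and assumed that another has finished too. Whenever the second lags, we record its absence before it has had its chance.

Our hour is the sixty-minute harvest. Loss of activity is the total bacterial signal: it lumps everything together, and can sit still while the mixture underneath changes. Here, tightly bound ester is probably turning slowly into covalently bound ester. So we could pick a supposedly releasable ligand that never gives our enzyme back after overnight loading.

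The screen needs another arm. These mild electrophiles can inhibit in thirty minutes and still take hours to become irreversible, and progress curves won't tell you how many. Incubate 100 nanomolar enzyme with 500 nanomolar ester for one hour and for twelve. Give each time its own vehicle control, because the enzyme loses activity just by waiting. Then dilute a hundredfold into substrate at about five times Km, and keep only the esters whose recovery is substantial and holds steady between the two times.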